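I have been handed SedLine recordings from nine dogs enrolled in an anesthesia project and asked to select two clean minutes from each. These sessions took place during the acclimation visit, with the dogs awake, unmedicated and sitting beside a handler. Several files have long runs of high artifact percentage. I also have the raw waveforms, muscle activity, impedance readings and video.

Would I lose anything meaningful by skipping those runs? I would worry about that under deep anesthesia, where this monitor sometimes marks suppressed EEG as artifact and sometimes lets it through. In that setting I would need the raw trace, suppression ratio and muscle activity before judging depth or discarding anything.

These dogs were sitting up and had received no drugs, so anesthetic suppression cannot be involved. Head turns, blinking, jaw tension and tugged leads are the expected sources, and I can treat the flags as ordinary contamination.

I will set one artifact limit for all nine dogs and discard epochs that exceed it or have poor impedance. From the remainder I will take the earliest two minutes in which the video shows a settled dog and the waveform looks clean. Some muscle activity is normal while awake, so I will not demand zero.

I will note the selected times and the amount rejected for each animal. If a dog lacks two usable minutes, I will ask for another recording.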